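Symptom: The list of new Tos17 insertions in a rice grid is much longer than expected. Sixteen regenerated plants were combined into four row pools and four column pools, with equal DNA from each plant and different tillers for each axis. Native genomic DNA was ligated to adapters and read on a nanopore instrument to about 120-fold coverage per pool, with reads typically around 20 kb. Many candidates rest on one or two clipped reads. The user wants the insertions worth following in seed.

Most people would first require both junctions and a read fraction appropriate to a heterozygote. That is the correct fix here.

Those filters cause trouble when libraries are made by PCR outward from the transposon. Each junction then amplifies at its own efficiency, so a real insertion may be faint or lack one end, and calls must rest on row and column replication instead. This run read native DNA. There was no amplification to separate the yields of the two ends, and one molecule can span the entire element, about 4 kb, with both flanks.

1. Align the reads to the rice reference and remove sites present in the parent cultivar.
2. Require several independent reads that contain the element and align uniquely on both sides of it.
3. Look for the five-base target-site duplication in their consensus, since individual reads contain errors.
4. Calculate the expected fraction. One heterozygote among four diploid plants contributes one of eight chromosome copies, or about 15 reads at 120-fold coverage. A homozygote contributes about 30. Somewhat fewer will span the whole element.
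5. Divide insertion-supporting reads by all informative reads at the locus. Keep sites compatible with at least one eighth, allowing for binomial sampling at the local depth.
6. Assign each retained site to the plant at its row and column intersection. Genotype individuals if several intersections are possible.
7. Set aside candidates supported by only one or two reads at normal depth. They are probably chimeric reads, misalignments or small somatic sectors.
8. Confirm inheritance in seedlings from the plants you choose.

If a well-supported candidate still has only one flank, inspect it for a rearrangement or a neighbouring repeat. There is no reason to loosen the filter for the whole dataset.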